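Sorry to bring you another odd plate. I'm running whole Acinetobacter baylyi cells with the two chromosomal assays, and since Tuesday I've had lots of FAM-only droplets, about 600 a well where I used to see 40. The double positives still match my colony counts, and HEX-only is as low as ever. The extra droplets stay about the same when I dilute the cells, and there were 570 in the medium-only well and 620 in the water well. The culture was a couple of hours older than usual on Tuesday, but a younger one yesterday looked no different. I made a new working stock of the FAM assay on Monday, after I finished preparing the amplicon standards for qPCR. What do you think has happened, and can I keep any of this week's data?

Your new FAM working stock has almost certainly picked up amplicon from Monday's standards. That would give FAM-only droplets at a constant level, even in water, which cell age or lysis can't explain. The other candidates are the water or another shared reagent, and a contaminated pipette.

To check, run no-template wells comparing Monday's stock with a fresh one, using new water and supermix, and add a pair with the fresh stock and your current reagents. Make the fresh stock with clean pipettes and filter tips, away from the standards. If it is also positive, suspect the parent oligo tubes and reorder.

Discard whatever is contaminated, and clean the bench, racks and pipette exteriors with fresh 10% bleach followed by water. Single-use assay aliquots, made before you handle any amplicon, should prevent a repeat.

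You can probably keep the cell counts. Assuming 15,000 to 20,000 droplets, only 3 to 4% contain contaminant, and these create false double positives only when they coincide with your already rare HEX-only droplets. Calculate cells from double positives over all accepted droplets, with the usual Poisson correction, and check against total HEX, which is unaffected. Note the contamination in your records, and repeat anything that depends on FAM-only counts or percentage linkage, since your usual 40 droplets are lost in the variation of that background.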